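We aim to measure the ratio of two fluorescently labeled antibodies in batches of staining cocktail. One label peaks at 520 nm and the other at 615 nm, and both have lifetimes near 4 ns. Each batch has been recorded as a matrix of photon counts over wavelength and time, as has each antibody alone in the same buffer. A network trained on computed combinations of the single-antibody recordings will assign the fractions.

We will use ordinary whole-matrix normalization. Scaling channels individually and discarding faint ones is useful when spectra are similar and lifetimes differ, because small spectral mismatches then masquerade as composition. Here the bands are far apart, and color is what distinguishes the labels.

Background-subtracted references, at matched exposure and per unit concentration, will be summed across all fractions. Every synthetic or measured matrix will be divided by its overall maximum and flattened for the network. We will report error against hand-mixed cocktails of known ratio.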